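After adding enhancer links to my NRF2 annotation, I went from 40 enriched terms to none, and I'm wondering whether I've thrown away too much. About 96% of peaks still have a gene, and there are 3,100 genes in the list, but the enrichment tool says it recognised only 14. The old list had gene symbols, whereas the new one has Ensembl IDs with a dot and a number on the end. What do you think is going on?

The tool almost certainly isn't recognising the version suffix, which is the dot and number on each Ensembl ID. You haven't thrown away too much: your 3,100 genes are still there, but the test ran on only 14.

1. Strip the suffix with `sub("\\..*$", "", ids)` in R, then remove duplicates. Do the same for any custom background.
2. Check that the IDs start with ENSG, assuming human data. ENST indicates transcripts, which need mapping to genes first.
3. Resubmit with the right species and Ensembl gene ID as the identifier type. Most should now be recognised, though some non-coding or retired IDs may drop out.
4. If recognition stays poor, convert to symbols using the GTF or Ensembl release behind your enhancer links, since you know symbols work.

Have a look at the 14 that matched, too. If they are symbols, your merge has mixed identifier types and may be counting some genes twice.

Don't expect exactly the same 40 terms, but oxidative stress response and glutathione metabolism are good positive controls, along with NQO1, GCLM and HMOX1 in the list. If those terms are weak once the IDs match, 3,100 genes may be diluting the signal, so try keeping only the stronger peaks or higher-confidence links.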